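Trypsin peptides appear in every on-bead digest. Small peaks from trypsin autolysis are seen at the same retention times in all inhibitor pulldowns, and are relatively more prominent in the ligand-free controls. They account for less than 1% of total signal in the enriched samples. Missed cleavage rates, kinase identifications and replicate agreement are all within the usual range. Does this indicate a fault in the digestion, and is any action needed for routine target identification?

No, this is normal trypsin autolysis, and no action is needed. Even sequencing-grade trypsin digests itself slightly, producing the same peptides at the same retention times. They look more prominent in ligand-free controls because those beads carry less protein for the same amount of enzyme. At under 1% of signal, with normal missed cleavages and replicate agreement, the digestion is working well.

Keep trypsin in your contaminant database and exclude it from normalisation and target lists. Its peaks also make handy checks on retention time and mass accuracy.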